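A microbiologist would naturally assume that if switching on a replacement gene restores a mutant's sensitivity to bacterial viruses, the gene did it. Yet in a sugar-metabolism mutant, the sugar used as the switch can restore sensitivity unaided. How arabinose does this is unknown.

Fly geneticists switch on replacement genes with an inserted "driver". One driver can itself worsen a nerve cord defect, possibly by disrupting a gene, so comparison with driverless mutants can hide a rescue. Both comparisons change more than the thing being tested.

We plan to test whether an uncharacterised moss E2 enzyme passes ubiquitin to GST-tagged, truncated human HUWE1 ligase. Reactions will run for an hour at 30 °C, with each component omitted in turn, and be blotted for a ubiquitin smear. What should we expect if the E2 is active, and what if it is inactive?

Omitting a protein removes its presence along with its chemistry, so the effects of both are counted together.

| System | Under test | Comes with it |
|---|---|---|
| Bacterium | Gene | Sugar |
| Fly | Gene | Driver |
| Moss E2 | Ubiquitin transfer | The protein itself |

An active, compatible E2 should give a smear and a clean no-E2 lane, but an inactive one might too. On limited evidence, this HUWE1 construct can give that pattern with an E2 variant unable to carry ubiquitin. As with the sugar, the error invents activity.

An E2-dependent smear therefore does not prove transfer. Change the catalytic cysteine to alanine, confirm that the mutant is folded but unchargeable, and run it at the wild type's concentration. Separately, incubate the E2 with E1, ubiquitin and Mg-ATP, and look for a thioester band about 8.5 kDa higher that vanishes on reduction. Infer transfer only if that band forms and the smear needs the cysteine.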